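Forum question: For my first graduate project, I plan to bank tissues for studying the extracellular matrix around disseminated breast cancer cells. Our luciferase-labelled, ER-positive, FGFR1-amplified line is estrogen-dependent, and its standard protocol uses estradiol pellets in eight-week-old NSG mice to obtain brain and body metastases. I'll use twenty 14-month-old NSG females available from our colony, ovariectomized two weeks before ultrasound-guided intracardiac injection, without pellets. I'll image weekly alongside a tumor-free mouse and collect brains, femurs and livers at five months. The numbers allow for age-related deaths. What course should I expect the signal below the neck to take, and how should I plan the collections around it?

I expect widespread signal just after injection, followed by a steep fall over days as most cells die. With no ovaries or pellets, it is tempting to assume that the survivors will stay quiet until month five. But the standard protocol uses young mice, and I need estrogen dependence to hold in a very different host.

Residual estrogen seems a weak route to escape, since mice make little outside the ovaries. Bone is more troubling. At fourteen months the marrow is more inflammatory, and ovariectomy can add a burst of resorption just as the cells arrive. Remodelling releases matrix growth factors, and marrow stroma supplies FGFs. This line has amplified FGFR1, a recognized route to growth despite estrogen deprivation. The host could therefore supply a substitute for the missing hormone, allowing expanding lesions in the spine, pelvis or hindlimbs.

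That would change what I am banking. By five months I could have matrix remodelled by overt metastases, or have lost animals to fractures and paralysis, which my allowance for age-related deaths does not cover. Ultrasound guidance makes misinjection a lesser concern, and the tumor-free mouse establishes background. Weekly imaging should reveal outgrowth, although a background reading cannot exclude scattered surviving cells.

So I expect an early drop and a trough, with a real possibility of regrowth below the neck over the following weeks to months. That is an inference from mechanism, and I can't predict its frequency or timing, but it makes a single fixed harvest too risky. I will collect a small, randomly preassigned group at the trough, around weeks two to four, to sample disseminated cells before outgrowth. For the rest, I will collect whenever regional signal rises on consecutive scans past a preset threshold, or sooner for welfare signs, keeping five months as the latest endpoint.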